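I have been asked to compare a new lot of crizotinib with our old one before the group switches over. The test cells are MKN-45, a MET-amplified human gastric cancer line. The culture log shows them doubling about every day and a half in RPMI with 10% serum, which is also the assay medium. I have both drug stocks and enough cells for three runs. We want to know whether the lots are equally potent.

The standard approach is a three-day dose response in ordinary medium, and its weakness is that it assumes the untreated cells will divide. Some Met-amplified cells, such as those fresh from a tumor, can still need the ligand HGF despite having serum, EGF and insulin. Their controls barely grow, so an active inhibitor looks feeble. For cells like that, I would provide HGF from the first plating and run the drug with and without it. Labs have had mixed results on this, so the thing to check is how my own cells grow.

The log answers that. These cells manage about two doublings in three days in the very medium I will use, which leaves plenty of growth to inhibit. They need no supplement, and adding HGF could blunt their response.

I will put matching dilution series of both lots on the same plates in RPMI with serum, keeping DMSO constant. After confirming the usual growth in the vehicle wells, I will fit the curves and compare IC50 values across the three runs.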